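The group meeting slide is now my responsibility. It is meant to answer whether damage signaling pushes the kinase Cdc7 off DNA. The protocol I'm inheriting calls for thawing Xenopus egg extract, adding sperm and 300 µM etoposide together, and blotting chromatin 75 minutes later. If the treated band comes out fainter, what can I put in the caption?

I couldn't credit the checkpoint yet. In frog egg extract, this recipe yields undersized nuclei and a Cdc7 deficit that checkpoint inhibition doesn't repair. Findings vary among labs, so I'll compare drug and vehicle added at 0 and 30 minutes, with and without 5 mM caffeine to block signaling. I need chromatin Cdc7 and a checkpoint marker at matched times after sperm addition, plus nuclear size at 90 minutes. If only immediate dosing causes those defects, and delayed dosing still activates the checkpoint, I'll build the slide from the 30-minute addition.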